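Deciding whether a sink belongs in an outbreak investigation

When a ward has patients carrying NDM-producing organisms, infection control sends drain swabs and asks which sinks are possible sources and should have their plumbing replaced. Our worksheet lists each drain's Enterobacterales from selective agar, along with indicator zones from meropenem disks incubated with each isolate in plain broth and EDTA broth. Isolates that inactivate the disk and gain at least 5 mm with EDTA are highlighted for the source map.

A map drawn straight from the highlighted rows could blame sinks that contain no metallo-β-lactamase (MBL). Dense suspensions of organisms with only a chromosomal serine enzyme can degrade meropenem, and EDTA may reverse this by suppressing the cells. How often this happens is unknown, so verify each isolate.

1. Mark highlighted sinks as provisional and keep interim controls, because some may be real reservoirs.
2. Measure carbapenem and ceftazidime-avibactam MICs and run carbapenemase PCR, because growth on selective agar does not prove resistance. Accept resistant isolates with an MBL gene as producers.
3. Retest the remainder with imipenem and imipenem-relebactam disks, beside serine and MBL reference strains. A zone that returns with relebactam indicates serine activity.
4. Remove no sink on susceptibility and negative PCR alone, since an unrelated MBL such as IMP-27 can hide behind both. Require the inhibitor result, or sequence the isolate.
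5. Base source attribution and plumbing advice on confirmed producers, comparing their genes, plasmids and strains with those from patients. A shared enzyme class does not establish transmission.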